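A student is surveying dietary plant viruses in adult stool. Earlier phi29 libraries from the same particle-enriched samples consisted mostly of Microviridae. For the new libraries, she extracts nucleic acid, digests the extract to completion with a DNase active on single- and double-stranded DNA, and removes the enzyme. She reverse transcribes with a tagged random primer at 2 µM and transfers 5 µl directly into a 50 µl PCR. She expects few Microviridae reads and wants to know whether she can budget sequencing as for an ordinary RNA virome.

The DNase digestion comes after extraction, when capsids no longer protect viral DNA. Following a genome through the reactions shows why this settles the question.

1. Let D be the number of Microviridae genomes extracted and s the fraction surviving until reverse transcription. There are D × s available templates.

2. Reverse transcriptase can copy single-stranded DNA. If a fraction a is copied from the tagged primer, D × s × a molecules carry one tag.

3. The PCR receives at most 2 µM × 5/50 = 0.2 µM leftover primer, a working concentration. If this adds a second tag to a fraction b, the number of amplifiable molecules is M = D × s × a × b.

4. With R amplifiable molecules from RNA, and roughly equal amplification, the Microviridae share is about M/(M + R).

5. When nuclease is used only before extraction, s is near one and M can be large. Direct tagged amplification of enriched stool can then give as high a Microviridae share as phi29, even without second-strand synthesis. The route in steps 2 and 3 is plausible but untested, and results vary between labs, so anyone using undigested extracts should check with paired libraries.

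6. Here, complete digestion puts s near zero. M is therefore near zero too, however efficient the tagging. Leftover primer cannot rescue a template that has been destroyed.

Her expectation is sound, and she can budget as usual. She should divide the number of plant virus reads she needs by the fraction she expects in an ordinary stool RNA library, with no extra allowance for Microviridae. After sequencing, she should trim tags, remove host and ribosomal reads, assemble, and map to her contigs plus references that include RNA viruses. The routine family summary will let her check that Microviridae are scarce.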